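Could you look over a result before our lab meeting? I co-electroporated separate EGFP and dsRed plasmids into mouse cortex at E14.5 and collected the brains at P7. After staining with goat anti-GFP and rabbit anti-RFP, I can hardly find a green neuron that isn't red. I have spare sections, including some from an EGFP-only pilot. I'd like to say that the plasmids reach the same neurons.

Stain your EGFP-only pilot with the full antibody mix before making that claim, and image it at the experimental settings. Certain rabbit anti-RFP antibodies recognize EGFP too, making green neurons look double-labeled without any dsRed. Successful co-electroporation and this artifact predict the same picture.

If the pilot neurons turn red, repeat without the anti-RFP primary. Loss of the signal implicates that antibody, so replace it, recheck the control and recount. You can also score native dsRed in spare sections that never received anti-RFP, although you may miss faint neurons.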